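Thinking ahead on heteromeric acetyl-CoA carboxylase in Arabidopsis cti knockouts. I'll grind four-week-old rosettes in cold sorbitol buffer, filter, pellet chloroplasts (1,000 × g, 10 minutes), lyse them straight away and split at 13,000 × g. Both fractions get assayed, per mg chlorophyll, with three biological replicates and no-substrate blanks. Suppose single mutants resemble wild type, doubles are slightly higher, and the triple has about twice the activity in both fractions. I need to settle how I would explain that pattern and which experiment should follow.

The assay counts acetyl-CoA carboxylation by any enzyme that reaches the tube, so the homomeric form needs considering first. Cytosolic ACC1 is soluble and mostly leaves with the 1,000 × g supernatant, with only a little trapped in the pellet. Plastid-targeted ACC2 travels with the chloroplasts, but is normally scarce in Arabidopsis leaves. If these supplied roughly a tenth of wild-type activity, they would have to rise elevenfold to double the total, and also appear in the membrane fraction. That is unlikely.

Next, chloroplasts broken during grinding lose stroma but still contribute chlorophyll to the pellet. Mimicking the result would require about twice the enzyme recovery in the triple mutant, or half the chlorophyll per plastid. Neither is likely in similarly green plants processed together, and Rubisco per chlorophyll provides an easy check. Since the later supernatant contains almost no chlorophyll, both fractions should be referred to the chlorophyll of the unsplit lysate.

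At 13,000 × g, thylakoids and some envelope sediment, while stroma and small envelope vesicles remain above. Carboxyltransferase tends to follow membranes and the other subunits are more soluble, so neither fraction is a pure compartment. Losing a membrane anchor could move activity between them, but this alone would raise one at the expense of the other. Doubling in both points to a real increase in total activity.

The best explanation is that the CTI proteins redundantly restrain heteromeric acetyl-CoA carboxylase, with one remaining member providing most of the restraint. What remains open is whether the triple has more enzyme or more active enzyme. The next experiment should be quantitative immunoblotting of α-CT, β-CT, biotin carboxylase and BCCP in the lysate and both fractions, with a streptavidin blot showing biotinylated BCCP and any large homomeric band. Unchanged amounts would support relief of inhibition, which adding back recombinant CTI could then test directly.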